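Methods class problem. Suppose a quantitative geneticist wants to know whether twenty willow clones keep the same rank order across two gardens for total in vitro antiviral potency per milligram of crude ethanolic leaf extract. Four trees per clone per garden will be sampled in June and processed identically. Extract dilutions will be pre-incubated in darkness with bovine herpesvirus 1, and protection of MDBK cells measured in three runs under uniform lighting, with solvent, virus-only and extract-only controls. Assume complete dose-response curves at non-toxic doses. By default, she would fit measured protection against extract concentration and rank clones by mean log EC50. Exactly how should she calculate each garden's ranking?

We start with the trait, which is total potency per milligram of crude extract. EC50 in mass concentration measures that directly, so we need a different calculation only if something makes the measured protection misleading.

Willow leaves are rich in tannins, which can bind virions and may account for much of the activity. Should we adjust for them? They are part of total potency, so we would be removing the very variation she wants to rank. We might also worry about light-activated compounds, but dark pre-incubation and uniform lighting give every extract the same conditions. Toxicity and extrapolation could distort an EC50, but we have extract-only controls and complete curves at non-toxic doses. Leaves might be at different developmental stages in the two gardens, but for a June comparison that is part of the environmental effect.

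Now we ask what counts as a replicate. The three runs remeasure the same material, so our biological units are the four trees. For each tree in each run, we scale protection from the virus-only control to the uninfected solvent control, fit a logistic curve against log extract concentration, and read off the log concentration giving 50% protection. We average the three values for each tree, then the four tree means for each clone within each garden. Logs suit potency because its errors tend to be multiplicative. With this balanced design, a simple mixed model would shrink a garden's clone means equally and leave their order intact.

We then sort the twenty means in each garden, giving rank 1 to the lowest, and compare the lists with Spearman's correlation, remembering that nearly tied clones can swap through sampling error alone. Nothing here poses an appreciable risk of systematic misranking, so she should rank by mean log EC50 as planned.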